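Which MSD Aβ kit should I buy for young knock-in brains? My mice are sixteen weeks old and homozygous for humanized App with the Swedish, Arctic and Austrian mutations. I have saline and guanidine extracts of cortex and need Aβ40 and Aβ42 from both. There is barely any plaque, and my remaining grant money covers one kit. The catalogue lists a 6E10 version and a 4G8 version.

Buy the 4G8 kit. Arctic falls inside its epitope, which tempts people toward 6E10, but one substitution need not prevent binding, and background and peptide forms matter too. For brains like yours, 4G8 is reported to be more sensitive, although supporting data are lacking. Titrate pooled extract first, checking linearity and spike recovery. If you can borrow 6E10 wells, see which kit quantifies that pool at greater dilution. Better sensitivity does not guarantee accurate concentrations, so include Aβ42/Aβ40 and use Arctic peptide standards for any absolute claims.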